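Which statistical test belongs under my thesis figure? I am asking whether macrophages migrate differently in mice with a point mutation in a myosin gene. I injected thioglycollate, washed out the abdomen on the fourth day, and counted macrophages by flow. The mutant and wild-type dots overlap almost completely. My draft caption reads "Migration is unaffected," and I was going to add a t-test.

No test on those dots can support that caption. Even poorly motile macrophages can accumulate normally, possibly because fewer come in while fewer get out.

Make them leave on cue. Four days after thioglycollate, inject half of each genotype intraperitoneally with 1.25 µg LPS and half with PBS, then harvest at four hours. Wild-type numbers must clearly decline. Using geometric means, estimate Q = (mutant LPS/PBS)/(wild-type LPS/PBS) with a confidence interval. An interval above 1 suggests impaired emigration.

Add an MCP-1 transwell experiment either way, using cells that never saw LPS. Keep your caption only if both assays demonstrate equivalence.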